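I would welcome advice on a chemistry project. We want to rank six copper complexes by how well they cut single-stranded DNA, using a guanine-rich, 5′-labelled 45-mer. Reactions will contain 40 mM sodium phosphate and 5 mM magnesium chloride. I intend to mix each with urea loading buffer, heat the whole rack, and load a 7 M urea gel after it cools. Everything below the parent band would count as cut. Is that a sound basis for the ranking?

It could count intact DNA as cut. That much salt lets certain guanine-rich strands fold within minutes of cooling, and they stay compact and run fast in 7 M urea. My own guess at the structure is a quadruplex. Your 45-mer may or may not behave this way, so find out before ranking anything.

Stop one reaction with excess EDTA and split it. Treat half as you planned. Ethanol-precipitate the other half, rinse the pellet, and dissolve it in 7 M urea buffer without added salt. With the gel ready, heat that half at 90 °C for five minutes and load at once. Include size markers and DNA incubated without any complex. A fast band that gives up its signal to the parent band after desalting indicates folding.

Also run a version with a second dye at the 3′ end. Real cuts yield fragments from both sides with the dyes separated, while folded strands retain both.

Prepare all six reactions salt-free, load each straight from the heat, and rank the complexes on confirmed fragments.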